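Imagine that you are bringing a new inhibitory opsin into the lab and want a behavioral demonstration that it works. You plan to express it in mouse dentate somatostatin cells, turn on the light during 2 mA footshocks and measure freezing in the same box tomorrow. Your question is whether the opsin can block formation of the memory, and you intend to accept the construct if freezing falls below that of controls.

When these cells are silenced during shocks, silencing them again makes mice freeze. So a low score tomorrow, with the laser off, would not prove that you had prevented learning. Nor would a normal score condemn your opsin, because dentate silencing can leave ordinary recall apparently intact. Labs disagree in their findings here, so establish the pattern in your own animals.

How? Bring back the same light through the same fibers. Give five minutes off, three on and two off, once in the training box and once somewhere new, counterbalancing the order. Compare the light period with the two minutes preceding it. In the new box, expect something modest: around fifteen percent freezing, sometimes half that, while fluorophore controls stay below five.

You want a rise, in either box, that reverses afterward, was absent before training, and appears in neither fluorophore controls nor opsin mice shocked without light. That demonstrates stored fear, although the cue could be the silencing itself. So drop your original acceptance rule, confirm inhibition electrophysiologically, and use these sessions to judge what the mice learned.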